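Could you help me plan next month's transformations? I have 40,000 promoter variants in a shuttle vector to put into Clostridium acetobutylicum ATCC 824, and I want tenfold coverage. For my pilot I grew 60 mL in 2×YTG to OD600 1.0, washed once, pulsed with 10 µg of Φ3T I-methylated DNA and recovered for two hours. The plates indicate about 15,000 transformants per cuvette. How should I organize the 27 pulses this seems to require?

Your harvest at OD600 1.0 is what stands out. A preparation built around much younger cells can yield hundreds to thousands of times more, so one pulse might cover your library.

1. Inoculate 310 mL of 2×YTG with 10 mL of a vigorous starter, and grow anaerobically at 37°C only to OD600 0.2–0.25. The fivefold volume compensates for the thin culture.
2. Spin in six tubes (5,000 × g, 10 minutes, 4°C).
3. Wash each pellet with 40 mL, then 15 mL, of ice-cold anaerobic 270 mM sucrose, 10 mM sodium phosphate, pH 7.4.
4. Resuspend everything in 1.6 mL and add DMSO to 10%.
5. Pulse 590 µL with at least 10 µg of methylated DNA in a chilled 4 mm cuvette (2.0 kV, 25 µF, infinite resistance).
6. Recover in 10 mL of warm 2×YTG for at least four hours, then plate tenfold dilutions.

Laboratories have had mixed success with this, so try your empty vector first. Check coverage by sequencing too, because division during recovery inflates colony counts.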